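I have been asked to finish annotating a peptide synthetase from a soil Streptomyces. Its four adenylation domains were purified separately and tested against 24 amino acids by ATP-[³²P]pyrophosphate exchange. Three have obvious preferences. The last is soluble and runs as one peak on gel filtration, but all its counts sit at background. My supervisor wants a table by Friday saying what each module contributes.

Writing "inactive" in that last row could erase a working module. Label reaches ATP only through reverse adenylation, so an enzyme that effectively runs one way can look dead. I don't know how often that happens, but hydroxylamine trapping needs only the forward step and will test it overnight.

I'll repeat all 24 substrates at 5 mM in 300 µL, with 10 µM domain, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. After 16 hours at 30 °C, I'll add 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, spin, and read at 540 nm. Once each substrate's enzyme-free blank is subtracted, the strongest signal clearly above the no-amino-acid control becomes my provisional entry.

Confirmation means intact mass on a construct with its phosphopantetheinylated carrier. I'll allow about two equivalents of amino acid and ATP, since an excess can attach several residues. Folding, boundaries and missing substrates become suspects if trapping also fails.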